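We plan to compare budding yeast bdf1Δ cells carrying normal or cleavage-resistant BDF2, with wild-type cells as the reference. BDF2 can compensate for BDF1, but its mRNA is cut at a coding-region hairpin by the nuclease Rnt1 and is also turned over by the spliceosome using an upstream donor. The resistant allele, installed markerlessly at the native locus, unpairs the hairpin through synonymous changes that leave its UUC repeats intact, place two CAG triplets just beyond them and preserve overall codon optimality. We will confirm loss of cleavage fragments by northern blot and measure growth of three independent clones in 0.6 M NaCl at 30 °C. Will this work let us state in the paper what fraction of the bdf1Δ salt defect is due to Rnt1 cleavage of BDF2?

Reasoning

The comparison measures the contribution of Rnt1 only if the recoding removes cleavage without otherwise changing Bdf2 output. The protein sequence is unchanged, codon optimality is preserved, and no marker disturbs the locus, so large effects on translation or transcription are unlikely. Some cleavage could persist below northern detection, but Rnt1 needs a paired stem, and a small remnant would remove little of the message.

The changes are less clearly silent to the spliceosome. UUC repeats form a pyrimidine-rich tract, and CAG just downstream of such a tract is a good yeast 3′ splice site. Unpairing the hairpin also makes that region more accessible. In most coding sequences this would be harmless, because there would be no donor to use, but BDF2 already has an active one upstream. Given a suitably placed branch point, the new triplets could act as acceptors and send more transcripts into spliced products that cannot encode intact Bdf2.

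That would work directly against the intended rescue. If Rnt1 normally destroyed half the transcripts, blocking it would double the supply, but diverting half of that supply into new splicing would cancel the gain. The cleavage fragments would still disappear, and all three clones would agree because they share the allele. Weak rescue could then be misread as a minor role for Rnt1. Ordinary turnover of spared transcripts through the existing splice sites is a different matter, since it belongs to the true consequence of removing cleavage.

As designed, the work would not securely support a stated fraction. New splicing is a credible risk rather than a certainty, as the branch point spacing is unknown, and it would make the estimate too low. Recode the hairpin without introducing AG dinucleotides beyond the pyrimidine tract, then confirm in salt, by sequencing RT-PCR products spanning the donor and hairpin, that no new junctions appear. The share of the growth rate deficit restored by that allele could then reasonably be reported.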